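In hyperpolarized ¹²⁹Xe lung spectroscopy of healthy, anesthetized, ventilated pigs, the red blood cell (RBC) shift falls about 2 ppm on going from 40% to 100% oxygen, although arterial saturation stays near 100%. In human blood, the shift rises with saturation. Borrowing the human calibration therefore gives the wrong direction, and assuming a plateau at full arterial saturation misses the change altogether.

For planning, expect about 209 ppm at an arterial oxygen pressure (PaO₂) near 180 mmHg, and 207 ppm near 390 mmHg. The whole-lung membrane peak stays near 197 ppm, so the RBC-membrane separation narrows by about 2 ppm. The RBC-to-membrane signal ratio also rises by about a fifth. Sparse evidence extends the shift's trend into hypoxia, along a roughly logarithmic curve, with about 211 ppm on room air against 218 in humans.

The cause isn't established. Differences in hemoglobin are a possible explanation for the reversed direction. The fall beyond full arterial saturation may reflect oxygen pressure itself, but the evidence is limited and doesn't exclude contributions from time under anesthesia or residual gadolinium contrast. Reference drift cannot explain it, because that would move both peaks equally.

Check the response in your own animals. Before giving any contrast, scan at 40%, 100% and again 40% oxygen, holding lung inflation constant and measuring PaO₂ before each scan. A 20-minute wait is workable before each of the first two scans. Before the last, confirm that PaO₂ is back to baseline. A workable fit uses Lorentzian gas and RBC lines and a Voigt membrane line, with starting values from your own averaged spectrum.

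Report the separation alongside gas-referenced shifts, and compare matching regions, because shifts differ between lobes. There is a hint that the narrowing is mainly posterior, but the RBC shift's fall doesn't clearly differ by lobe. If the separation is unchanged despite higher PaO₂, inspect the regional maps and don't apply the planning figures. If it narrows but fails to recover with PaO₂, investigate elapsed time or lung changes.

These figures apply to supine pigs at 3 T. Whether the shift moves beyond full arterial saturation in humans, other species or diseased lungs isn't established, so check there too. Don't count on an arterial calibration to give accurate regional oxygen maps.

In pigs, plan for a lower RBC shift at higher oxygen, and match inspired oxygen between scans unless it is what you are testing. If the separation narrows and recovers, build your own calibration against measured PaO₂, adding intermediate levels in random order to test for curvature.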